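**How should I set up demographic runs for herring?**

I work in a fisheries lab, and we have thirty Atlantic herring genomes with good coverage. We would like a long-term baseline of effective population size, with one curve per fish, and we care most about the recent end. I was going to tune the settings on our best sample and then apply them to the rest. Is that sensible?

**Best answer:** One fish cannot settle this for the others. In PSMC, the same split of the first interval that clears a bogus peak from your test sample could add one elsewhere. Give all thirty three runs apiece: unsplit `-p "4+25*2+4+6"`, then `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Superimpose each fish's results and pick the one least affected by a solitary towering interval, leaving multi-interval rises alone. Ending up with mixed patterns is fine if you list them. Evidence for this approach is limited, so see whether SMC++ supports your recent trends.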